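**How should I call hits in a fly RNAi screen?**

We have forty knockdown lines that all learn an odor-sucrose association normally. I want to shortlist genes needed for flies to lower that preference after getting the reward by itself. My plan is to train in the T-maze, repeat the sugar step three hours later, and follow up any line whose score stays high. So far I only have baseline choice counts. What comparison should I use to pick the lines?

The usual instinct is to repeat the sugar step in the maze, but even normal flies keep their preference after that. Nearly every line could look like a hit, whatever statistic you chose.

Move the exposure into housing-style agar vials and leave out all odor. A novel smell during feeding protects the memory and would also create false hits. Why vials work is unresolved, but they do so even for flies trained in vials, so it is not just a context switch.

Run each line and its parental controls this way:

1. Starve and hold the flies in 25 ml vials containing 3 ml of 1% agar plus a filter paper strip, near 23°C and 60% humidity.
2. Split each genotype between matching vials lined with dried sucrose paper and vials lined with clean paper, three hours after training. Stick with sucrose, as fly food and arabinose are ineffective.
3. Allow five minutes, treating both groups together and alternating their order across runs.
4. Put them back on plain agar and test at either 6 or 27 hours after training.
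5. Calculate PI = (flies at rewarded odor − flies at other odor) / total. One replicate is the mean of two reciprocal sets. Aim for at least ten per condition.
6. Include satiety checks, using five minutes of normal food or sucrose three hours before training. Scores should hold in both.

Now calculate the drop as clean-paper PI minus sucrose PI. A hit remembers well after clean paper but drops less than its parental controls. Test the genotype-by-treatment interaction, correcting for multiple comparisons.

Pilot the parental controls first, because the evidence comes from just one lab. If they do not drop, examine your containers and odor contamination before screening. Finally, describe hits as affecting the reduction of memory expression, since this assay does not demonstrate erasure.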